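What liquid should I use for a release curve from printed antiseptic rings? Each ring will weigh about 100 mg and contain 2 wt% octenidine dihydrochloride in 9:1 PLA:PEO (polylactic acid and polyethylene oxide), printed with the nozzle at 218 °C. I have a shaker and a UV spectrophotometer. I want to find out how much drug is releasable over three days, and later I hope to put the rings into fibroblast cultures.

Most people would reach for water, since the salt from the bottle dissolves in it. However, your blend printed at that temperature releases next to no octenidine in water. In 2 wt% Tween 20, a surfactant, it releases nearly all of it within three days, so use that for your curve.

Stir 20 g of Tween 20 into 980 g of water. Shake each weighed ring in 20 mL at 37 °C, sampling through 72 hours. Read at 280 nm, using standards made in the same liquid and drug-free rings for blanks. Multiply concentration by the volume in the vial, add the drug taken out in earlier samples, and divide by the load. A 100 mg ring holds 2 mg, so complete release into 20 mL corresponds to 0.1 mg/mL.

Your fibroblasts will encounter far less, because culture media release only about a tenth or less from this material. Set up parallel rings in their medium without Tween, with separate standards and blanks. Quote the Tween curve for releasable drug and the medium curve for cell exposure.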